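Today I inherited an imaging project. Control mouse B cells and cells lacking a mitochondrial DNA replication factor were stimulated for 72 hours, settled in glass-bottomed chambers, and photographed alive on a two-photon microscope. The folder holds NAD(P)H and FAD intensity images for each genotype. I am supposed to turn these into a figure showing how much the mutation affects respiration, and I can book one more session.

Normally I would map FAD/(NAD(P)H+FAD) and call the low values poorly respiring, but that rule comes from acute inhibition. Chronically affected B cells can miss almost the whole NAD(P)H increase of activation, leaving their ratio above that of controls. Using a microscope does not change that biology, so my map could make the mutants look healthier.

The extra session needs resting chambers for both genotypes beside the stimulated ones. I will allow 45–60 minutes in glucose-free or glucose-containing medium, and hold temperature, laser power, and gain steady. After subtracting background, I will plot each channel's median alongside the ratio.

Next I will add oligomycin, titrated near 10 µM, and revisit the same fields until brightness stops changing. Respiring cells should brighten in NAD(P)H. Mutants that start as dim as resting cells and remain dim are probably impaired, however high their ratio.

Other groups' results are mixed, so these chambers must tell me whether the reversal happens here. To say how much respiration is lost, I will need oxygen consumption measurements.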